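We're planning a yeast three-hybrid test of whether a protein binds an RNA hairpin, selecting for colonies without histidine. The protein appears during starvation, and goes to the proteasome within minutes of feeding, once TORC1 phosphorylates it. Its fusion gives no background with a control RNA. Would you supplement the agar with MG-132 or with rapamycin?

Self-activation is the usual worry, but your control RNA answers that. What concerns me is how much must happen between binding and a colony. Any test with extra demands loses true positives that cannot meet them. A rat that declines to grip a rotating rod scores zero for motor skill, however well it can move.

Your protein must survive feeding, and the cells must divide. I suspect plain agar would remove the protein, while enough rapamycin to protect it would halt growth. Either could make a real binder look inert.

Choose MG-132, which blocks destruction itself. Use 75 µM with 0.5% DMSO and 0.003% SDS to help uptake, alongside plates with only DMSO and SDS. Score against the control RNA after three days at 30°C. This recipe is borrowed from two-hybrid work, so check by immunoblot that it raises your protein's level.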